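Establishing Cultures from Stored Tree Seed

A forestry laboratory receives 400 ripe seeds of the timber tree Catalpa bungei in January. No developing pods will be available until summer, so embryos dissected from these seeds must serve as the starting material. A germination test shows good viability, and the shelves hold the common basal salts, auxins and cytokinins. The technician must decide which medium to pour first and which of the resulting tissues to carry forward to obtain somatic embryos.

The right starting medium is rich in cytokinin. Although 2,4-D with little cytokinin suits many species, on this material it tends to produce brown callus that dies after transfer.

Use MS containing 1.5 mg/L benzyladenine (BA), 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8. Incubate intact embryos at 25°C in the dark, separate the seedling organs as they emerge, and renew the medium every three weeks. Somewhat more than half should form green, compact callus. Beginners seeking yellow, friable growth often reject it, yet it yields embryogenic tissue two media later.

The first of these is DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days. Callus that turns yellow-green then passes to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, where a minority becomes embryogenic in about three weeks. This return to MS salts should never be skipped.

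Little is known about other genotypes' responses, so follow a small batch through to embryos first.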